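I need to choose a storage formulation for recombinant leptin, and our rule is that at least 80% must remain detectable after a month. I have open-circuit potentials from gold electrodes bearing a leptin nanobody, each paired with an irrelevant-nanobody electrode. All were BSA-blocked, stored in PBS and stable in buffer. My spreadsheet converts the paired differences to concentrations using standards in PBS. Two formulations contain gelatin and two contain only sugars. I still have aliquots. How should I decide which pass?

Your decision depends on what was subtracted, so first plot each electrode's change from its own baseline. Proteins such as gelatin or leptin itself may raise a BSA-blocked control's potential even though they wash away. Buffer stability cannot exclude this. Subtraction then inflates a downward binding signal or shrinks an upward one, and with signals around ten millivolts, a few millivolts could change which formulation passes.

If controls stay within blank variation across standards and leptin-free formulations, use your data. Otherwise, remeasure with fresh sensing and control electrodes held overnight at 4 °C in 1× PBS containing 10 nM lysozyme. Rinse in PBS, give them 15 minutes in blank buffer at room temperature, then rinse and record baselines in 0.001× PBS. Incubate samples for 15 minutes at physiological salt, rinsing and reading identically.

Support for this treatment is limited, so verify that controls flatten, leptin still registers, and gelatin alone leaves sensing electrodes unmoved. Then recalibrate, calculate 100 × aged concentration / starting concentration, and pass formulations whose confidence interval clears 80%.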